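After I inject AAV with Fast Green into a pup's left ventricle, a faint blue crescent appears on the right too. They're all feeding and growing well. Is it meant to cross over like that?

Yes, that's normal, and it's a good sign that you hit the ventricle. Both lateral ventricles connect to the third ventricle through the interventricular foramina, so dye injected on one side readily reaches the other. A strong crescent on the injected side and a fainter one opposite is just what you'd expect, sometimes with a little blue along the midline or towards the hindbrain. A miss looks more like a compact spot that stays put, or a superficial patch under the scalp.

The virus travels too, so expect some expression in the right hemisphere, usually weaker than on the left. That means the right side can't serve as an untransduced control. If you want even labelling, inject both ventricles, and if you need it confined to one side, use a small injection directly into the tissue.

With the pups feeding and growing well, carry on as you are.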